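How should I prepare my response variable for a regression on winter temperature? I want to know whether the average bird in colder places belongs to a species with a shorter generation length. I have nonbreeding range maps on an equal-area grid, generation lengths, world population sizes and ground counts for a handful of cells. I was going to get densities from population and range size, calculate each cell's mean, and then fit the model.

Start with the plain average of log generation length across each cell's species, Σt/S. Your densities ignore variation within ranges, so locally scarce birds could dominate cells and distort the temperature coefficient. In winter birds, local abundance can be almost unrelated to generation length, so leaving it out usually costs little.

That may not hold in your region. Compare both versions against Σnt/Σn from your effort-corrected counts n, and use density weights only if they validate better. Both tend to flatten gradients, so your temperature effect may be understated.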